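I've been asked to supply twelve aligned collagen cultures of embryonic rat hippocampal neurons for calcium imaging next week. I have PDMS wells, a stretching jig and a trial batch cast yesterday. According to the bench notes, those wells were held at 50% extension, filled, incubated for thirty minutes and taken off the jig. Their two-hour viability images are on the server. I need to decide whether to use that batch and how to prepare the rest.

Those images arise from dyes that report whether a cell is intact at the moment of staining. A fatally injured neuron can still pass. Yesterday's wells recoiled after the collagen had set, which buckles the network and probably transmits damaging stress to cells. Even though the neurons were still round, I should expect few survivors by day 3 and little outgrowth. I'll recast.

The essential change is to release while the collagen is partly liquid. Short fibrils can apparently swing into line and guide further assembly, and neurons then tolerate the very same strain.

First I'll calibrate the wait with labelled collagen, since temperature, pH, concentration and batch all affect gelation. I want the earliest release that aligns well. Three minutes is probably too soon. Fifteen might align fibrils, but I can't assume it spares neurons.

I'll use wells about 0.35 mm deep in 1 mm PDMS. To make collagen stick, I'll coat them for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse and dry them. I'll stretch them by 35%, since alignment levels off beyond about 30%, with the stretch perpendicular to the direction I want neurites to follow.

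Next I'll load ice-cold, neutralized 2.5 mg/ml collagen containing 3 million cells/ml. After my calibrated wait, about five minutes at room temperature, I'll release the jig. Only then do the gels get 30 minutes at 37 °C, followed by medium.

On day 3, I'll compare spare gels with unstretched controls by live/dead staining and a metabolic assay. Separately, I'll measure fibril and neurite angles θ from the intended direction at several depths and average cos(2θ). One is perfect, and zero means no net alignment. Wrinkles would suggest I released late, and random fibrils that I released early.

The evidence for delayed death is qualitative, from one neuron type at 50% stretch, and its cause is unproven. I'll keep yesterday's batch until day 3 and stain it to see for myself.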